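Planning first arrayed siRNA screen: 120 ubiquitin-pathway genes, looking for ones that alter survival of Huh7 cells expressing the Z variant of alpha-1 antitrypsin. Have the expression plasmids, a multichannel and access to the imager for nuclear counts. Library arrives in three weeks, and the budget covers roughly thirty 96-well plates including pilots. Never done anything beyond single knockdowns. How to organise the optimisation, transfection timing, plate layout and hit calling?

Screen Z against wild-type antitrypsin in parallel, so you can separate Z-specific modifiers from generally essential genes. Assuming one siRNA pool per gene, allow six plates for pilots, eighteen for screening and six for confirmation.

1. Optimise before the library arrives. Try 2,000 to 5,000 cells, 10 to 20 nM siRNA and 0.1 to 0.3 µl RNAiMAX per well. Aim for over 80% cell loss with PLK1 siRNA and little with non-targeting siRNA.
2. Pilot the full schedule. Reverse transfect siRNA, add 50 to 100 ng plasmid with a DNA reagent 24 hours later, then fix and Hoechst stain after another 48 to 72 hours. Include a little GFP plasmid to identify transfected cells. Z may barely affect survival, in which case expect mainly sensitisers.
3. Use the inner 60 wells, with PBS around them. Each plate takes 40 genes plus scattered controls: twelve non-targeting, four PLK1 and four SERPINA1 (targeting the coding region). Three plates, two constructs and three independent runs make eighteen.
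4. Normalise GFP-positive counts to each plate's non-targeting median, then calculate log2 Z/wild-type ratios. Shortlist genes beyond three robust standard deviations of the controls in at least two runs. Inspect each arm separately too, since weakening protein quality control may make even wild-type overexpression toxic, leaving the ratio flat.
5. Confirm your top eight or so with individual siRNAs, requiring two to agree, and check knockdown by qPCR. Include a couple that lowered both arms. For each siRNA, normalise total nuclei for both constructs to wells given DNA reagent without plasmid, to separate sensitivity to expression from simple essentiality.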